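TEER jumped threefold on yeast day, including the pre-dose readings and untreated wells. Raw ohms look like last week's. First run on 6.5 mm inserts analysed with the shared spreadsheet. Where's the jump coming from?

Almost certainly the spreadsheet is using the area of a 12 mm insert (1.12 cm²) instead of your 6.5 mm inserts (0.33 cm²). That inflates every value 3.4-fold, including pre-dose and untreated wells, without changing raw ohms.

- Check one well by hand by subtracting the blank from raw ohms and multiplying by 0.33. If the sheet gives 3.4 times that, correct the area, which may be buried in the formula.
- If the area is right, check that the blank is being subtracted and comes from a cell-free 6.5 mm insert.

You can recalculate without repeating the experiment, and percentage changes from baseline still hold if only the area was wrong. Work in a copy so other people's results don't change, and make insert size a required entry.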